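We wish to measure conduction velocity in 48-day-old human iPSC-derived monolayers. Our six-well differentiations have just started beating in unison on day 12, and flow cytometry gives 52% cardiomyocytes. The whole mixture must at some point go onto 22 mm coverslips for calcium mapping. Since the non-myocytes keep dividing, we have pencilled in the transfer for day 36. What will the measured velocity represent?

Consider a wave travelling a distance L. In well-connected tissue with velocity v, it takes L/v. If it also crosses n weak links, each adding a delay d, the apparent velocity is L/(L/v + nd). We therefore measure v only when nd is small.

Dissociation breaks the existing contacts, so n depends on how well the cells rebuild them. That ability can drop around day 20 in unpurified cultures, leaving clusters joined by weak links even when the myocyte fraction is unchanged. A day 36 transfer would probably underestimate v.

Now write mapping age as M = D + R, where D is age at dissociation and R is time on the coverslip. Good reconnection calls for 12 ≤ D ≤ 18, and recovery requires R ≥ 10. Any extra age must consequently come from R. For M = 48, choose D = 16 and R = 32.

Verify the outcome by requiring intact wavefronts and 1:1 capture at 60 and 100 bpm. The bound on D is empirical and thinly supported, so test your line with D = 14, 18 and 24 while holding M fixed.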